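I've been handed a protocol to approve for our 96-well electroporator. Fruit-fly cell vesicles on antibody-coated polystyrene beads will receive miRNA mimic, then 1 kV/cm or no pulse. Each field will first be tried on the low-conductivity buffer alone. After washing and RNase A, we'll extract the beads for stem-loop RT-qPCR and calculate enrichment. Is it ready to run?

Everyone will ask about arcing, but the low-conductivity buffer and the trial pulses address that.

What bothers me is the assumption that the support holds only what we designed it to hold. Broad surfaces offer charged and greasy patches, and enough of these can rival a specific interaction. Lignin carriers still take up enzyme after their coupling groups are disabled, probably on the water-repelling backbone.

Our polystyrene beads could gather mimic in the same incidental way. Magnetic antibody beads do, and neither washing nor RNase clears it fully. If ours behave alike, every well will read high, enrichment will approach one, and we might blame the instrument.

I want a pilot first, with the beads blocked before they see cargo. I'll add poly(A) carrier RNA to 25 µg/mL, wait five minutes, then add mimic without removing the carrier. Blocked, unpulsed wells should read lower than unblocked ones. I'll also compare 0, 1 and 3 kV/cm, since 3 loads more in cuvettes, and approve the full plate once enrichment in blocked wells rises with field.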